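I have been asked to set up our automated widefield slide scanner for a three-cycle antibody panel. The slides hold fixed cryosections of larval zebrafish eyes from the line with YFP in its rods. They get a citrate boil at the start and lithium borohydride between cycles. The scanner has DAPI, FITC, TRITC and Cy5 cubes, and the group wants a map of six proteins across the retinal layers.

Most people would fill FITC every cycle, trusting the boil to clear it. But although boiling can quench GFP, YFP and DsRed can outlast both heat and borohydride. My FITC cube passes YFP, so green rods could contain no antibody at all.

Labs disagree on this, so I will scan unstained slides before and after treatment at the panel's exposure, alongside a treated non-transgenic sibling. Unless the rods drop to that background, FITC stays a rod marker throughout. Targets then go in Cy5, with extra cycles and same-line no-primary controls.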